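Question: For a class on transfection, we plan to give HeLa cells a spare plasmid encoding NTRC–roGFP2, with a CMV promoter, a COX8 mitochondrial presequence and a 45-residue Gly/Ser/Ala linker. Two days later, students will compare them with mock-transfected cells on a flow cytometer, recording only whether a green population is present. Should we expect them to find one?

Best answer: Yes, if the transfection works.

Your construct carries an address, with no evidence of delivery, and proteins do get stuck en route. In leaf cells kept dark, one headed for the chloroplast's internal membranes can halt in its fluid interior, probably because the last step needs a light-driven proton gradient. Yours will very likely miss its destination too. With a 45-residue linker this fusion stays in the cytosol despite its presequence, whereas a 30-residue linker lets it reach mitochondria. Anyone measuring matrix NADPH would be reading the wrong compartment.

For that to mislead, though, the conclusion has to depend on location. The undelivered protein still fluoresces, and your cytometer collects light from the whole cell, so the answer is the same either way. Use the plasmid as it is, excite at 488 nm, and set the gate with the mock-transfected cells.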